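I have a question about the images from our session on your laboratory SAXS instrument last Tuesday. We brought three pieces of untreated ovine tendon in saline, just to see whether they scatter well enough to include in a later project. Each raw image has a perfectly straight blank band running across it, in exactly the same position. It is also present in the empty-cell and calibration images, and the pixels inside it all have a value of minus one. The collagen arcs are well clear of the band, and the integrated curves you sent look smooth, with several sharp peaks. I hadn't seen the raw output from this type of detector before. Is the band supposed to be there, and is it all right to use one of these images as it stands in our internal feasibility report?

Yes, the band is supposed to be there, and the image is fine to use as it stands. The detector is built from separate modules, and the band is the gap between two of them. There is no sensor there, so the software writes minus one to mean "no data". Those pixels are left out during integration, so they don't distort your curves.

For the report, a suitable caption would be "Raw SAXS pattern of untreated ovine tendon in saline. The blank band is the gap between detector modules." A logarithmic intensity scale will help the weaker arcs show up. I would put an integrated curve beside the image, since those sharp peaks are your best evidence that the tendon scatters well enough for the later project.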